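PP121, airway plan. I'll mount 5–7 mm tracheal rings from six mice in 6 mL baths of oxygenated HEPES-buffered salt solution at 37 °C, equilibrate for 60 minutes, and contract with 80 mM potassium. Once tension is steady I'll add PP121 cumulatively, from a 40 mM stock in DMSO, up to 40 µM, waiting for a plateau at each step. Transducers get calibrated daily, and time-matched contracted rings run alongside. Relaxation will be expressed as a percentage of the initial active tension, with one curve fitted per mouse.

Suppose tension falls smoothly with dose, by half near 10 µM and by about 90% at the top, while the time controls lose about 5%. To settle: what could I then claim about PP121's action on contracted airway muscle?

Let's start with what the transducer reports, which is force, whatever the reason it changes. If PP121 did nothing, we would still see any spontaneous fade plus any effect of the solvent. The time controls put fade and drift at about 5%, far short of 90%.

DMSO can relax smooth muscle, so we should work out how much goes in. Reaching 40 µM from a 40 mM stock takes 6 µL in a 6 mL bath, or 0.1% in total, and at the half-effect point we have only 0.025%. Substantial relaxation generally needs something around the percent range. At our levels we would expect roughly a few percent at most. Giving the time controls matching DMSO additions is a tidy way to document that, but solvent is not a credible explanation for this curve.

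Next we ask how much the fall in force tells us about mechanism. At 80 mM, potassium depolarises the muscle, opens L-type calcium channels and drives myosin phosphorylation, with some help from calcium sensitisation. Opening potassium channels is an unlikely route to relaxation here, because the membrane already sits near the new potassium equilibrium potential. However, reduced calcium entry and inhibition of the downstream contractile machinery would look alike, so we cannot assign the effect to a channel or to PP121's known kinase targets. Washing out and contracting again would show whether the tissue recovers.

We can claim that PP121 relaxes potassium-contracted mouse tracheal muscle in a concentration-dependent way, with half relaxation near 10 µM and about 90% at 40 µM, against about 5% loss with time alone. That is a real drug effect in isolated airway, consistent with inhibition of voltage-dependent calcium entry or a step beyond it. Measuring calcium current, or intracellular calcium alongside force, would separate those possibilities.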